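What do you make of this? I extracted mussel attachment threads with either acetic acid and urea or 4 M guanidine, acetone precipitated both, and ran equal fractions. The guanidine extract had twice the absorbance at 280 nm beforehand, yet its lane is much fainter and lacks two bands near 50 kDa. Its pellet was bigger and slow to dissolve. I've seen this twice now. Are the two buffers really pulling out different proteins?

They may be, but my bet is that you're losing protein while preparing the guanidine sample. A large, stubborn pellet and a faint lane fit that, and a prep problem would repeat each time. I'd consider these causes in order:

1. Guanidine came down with the pellet, adding bulk and then precipitating SDS. Look for cloudiness in cooled sample buffer. Precipitate with nine volumes of cold ethanol instead, and wash twice with 90% ethanol.
2. Protein stayed in the pellet. Dry it only briefly, then dissolve in sample buffer with 8 M urea and fresh 100 mM DTT at 37 °C.
3. The extraction really differs. Acidic urea is good for thread proteins, partly because it limits DOPA oxidation and crosslinking. If your guanidine was near neutral, make it up in 5% acetic acid.

Don't take the absorbance as twice the protein, since pigments, oxidized DOPA and scattering all contribute.

The quickest test is to split your acid urea extract, add guanidine to 4 M in one half, and acetone precipitate both as before. If the 50 kDa bands vanish from that half, the prep is responsible. Alongside, dialyze some guanidine extract into your acid urea buffer and run it, including any precipitate that forms. If the bands survive the first test and are still missing after dialysis, I'd believe the extracts differ.

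If the guanidine extract is concentrated enough, you can also bypass the pellet. Dilute to 3 M, boil with a quarter volume of 5× Laemmli buffer and load away from other samples. Run at 80 V until precipitate forms and the dye enters the stacking gel, then switch off, flush the wells, replace the running buffer and continue. Recovery is uncertain, so bands that stay missing prove little.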